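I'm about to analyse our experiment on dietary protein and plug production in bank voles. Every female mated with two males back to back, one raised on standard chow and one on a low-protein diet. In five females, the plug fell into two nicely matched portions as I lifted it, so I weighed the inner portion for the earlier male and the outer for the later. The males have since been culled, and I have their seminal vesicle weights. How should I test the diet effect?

First, replace those ten individual values with missing entries and report five matings excluded, keeping the raw positions, weights and totals. The inner portion may contain both males' secretions, so the outer may represent only some of the later male's plug. You cannot correct that by weighing.

Next, check whether seminal vesicle weight predicts plug mass in single matings, using other colony males on both diets. If it does, compare diets using your vesicle weights. Otherwise, compare single-mating plugs directly, from males rested for at least a week.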